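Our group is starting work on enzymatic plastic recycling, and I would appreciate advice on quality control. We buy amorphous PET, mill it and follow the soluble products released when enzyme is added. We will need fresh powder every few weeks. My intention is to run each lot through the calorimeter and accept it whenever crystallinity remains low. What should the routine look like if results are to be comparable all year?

Build the routine around the height of the glass-transition step. Milling can leave PET noncrystalline yet change it from mobile to rigid, and enzymes digest the rigid form poorly. That change shrinks the step even when crystallinity looks fine.

1. Set aside unmilled stock. Freeze the rest in liquid nitrogen and keep it cold while grinding.
2. Dry both at room temperature and record three calibrated first heatings of each, from 0 to 300 °C at 10 °C/min.
3. Read the heat-capacity step between baselines extended to the transition's midpoint. If peaks intrude, use the reversing signal of a modulated scan.
4. Divide the step by 0.405 J/(g·K) for the mobile share. Divide the melting enthalpy, net of cold crystallization, by 140 J/g for the crystalline share. Whatever remains is rigid amorphous.
5. Release a lot only when all three shares match the stock within measurement uncertainty.

Warm milling might cost as much as half your conversion, although the evidence is thin and particle size may contribute. Check by digesting cold-milled and uncooled powders sieved to the same size.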